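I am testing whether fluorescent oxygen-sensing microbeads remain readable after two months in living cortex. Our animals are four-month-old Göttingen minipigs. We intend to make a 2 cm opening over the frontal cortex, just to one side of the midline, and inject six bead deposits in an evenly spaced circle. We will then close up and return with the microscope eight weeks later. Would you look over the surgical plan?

I would change the circle, because a growing skull may not frame the same cortex eight weeks later. In young Yucatans, remodeling tends to cover the lateral side of an opening over the rostral gyrus while the medial side stays visible. A buried deposit could pass for a dead sensor.

Put your essential deposits in the medial half, spaced from front to back, allowing for the objective and avoiding the sagittal sinus and its veins. Inject through a transparent silicone disk tucked under the dura and glued to it. Map the deposits against the vessels, line the hole with a separate polypropylene ring, and close the skin.

This advice rests on limited qualitative observation in another breed, so verify the direction in yours. Add an expendable lateral deposit in the first animals, and measure every deposit's distance from the rim at both surgeries.

If one disappears, follow its vessels to the rim, most likely laterally. Remove the covering bone, resecure the disk, and check fluorescence before blaming the beads.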